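High-dose iFSP1 inhibits purified mouse FSP1

When characterizing recombinant FSP1, it is unsafe to assume that the "human-specific" inhibitor iFSP1 will spare the mouse enzyme. In the NADH/resazurin assay, iFSP1 inhibits both, with an IC50 of roughly 13 μM for mouse and 0.3 μM for human. Expect 30 μM to inhibit both substantially, so inhibition at that dose is no reason to reject a mouse preparation.

Measure a dose-response curve for each species in your activity assay. As a workable starting recipe, dilute FSP1 to 3 μM (wild-type mouse) or 0.3 μM (human) in 375 mM NaCl, 100 mM sodium phosphate, pH 7.0. Preincubate for 10 minutes with an iFSP1 dilution series or 0.1% DMSO, then add NADH to 500 μM. Read absorbance at 340 nm every 15 seconds at room temperature, shaking at 300 rpm. Once the signal is stable, start the reaction with 200 μM resazurin. Take the slope of the first 10 readings, normalize to DMSO, and fit response against log inhibitor concentration across three independent runs.

Why iFSP1 inhibits the purified mouse enzyme despite its selectivity in cells is unknown. Nonspecific inhibition or assay interference at high doses remains possible, and the recipe's tenfold higher mouse enzyme concentration could inflate the species gap. Reference curves show what to expect under your conditions whatever the cause.

Using iFSP1 to identify a preparation's species is unvalidated, so first check that it separates verified mouse and human FSP1 at the same enzyme concentration, kept well below the inhibitor dose. If it does not, confirm species by intact mass.

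The first thing to try for identification is a dose near 2 μM, with the unknown run at the same enzyme concentration as the references. Curves with equal Hill slopes are furthest apart at the geometric mean of their IC50 values, so adjust the dose to your own measurements.

The human-specific label still holds in cells at 10 μM, where iFSP1 sensitizes human HT1080 cells, but not mouse 4T1 or rat C6 cells, to FIN56-induced ferroptosis. Treat selectivity as unknown at higher doses in rodent cells, with purified rat FSP1, and with quinone substrates.

By default, expect high-dose iFSP1 to inhibit purified mouse FSP1, and judge each preparation against reference curves from the same assay.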